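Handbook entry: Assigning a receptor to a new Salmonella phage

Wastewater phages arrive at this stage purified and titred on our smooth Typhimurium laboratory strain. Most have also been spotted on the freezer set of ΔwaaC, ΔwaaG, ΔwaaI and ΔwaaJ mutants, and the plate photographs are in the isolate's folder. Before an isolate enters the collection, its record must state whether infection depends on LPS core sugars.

Plaques on all four mutants do not justify entering "core independent". Each mutant also lacks O-antigen, and its exposed proteins may admit a phage that strictly needs a core sugar in wild type.

1. Add ΔwaaB and a complemented derivative. This matters most, because the deletion removes the branch galactose, Gal II, while leaving O-antigen to cover the proteins.
2. Run its LPS beside wild-type LPS on a silver-stained gel. The ladders should match, since thinner coverage could reopen a protein route.
3. Include ΔwaaL alongside one truncation, such as ΔwaaG. Both are rough, so their differences reflect the shortened core.
4. Titre on every strain. Efficiency of plating is mutant titre divided by reference titre. Use wild type for smooth mutants and ΔwaaL for truncations, so that O-antigen status is matched.
5. Measure adsorption even where plaques look normal, because plaques can hide weak binding. Begin at 0.01 phage per cell for 20 minutes, adjusting from a wild-type time course. Pellet the cells and calculate 1 − (supernatant titre / cell-free control titre).
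6. Read the smooth strains first. Resistance in ΔwaaB, reversed by complementation, establishes a need for Gal II. Sensitivity leaves the main-chain sugars unresolved.
7. Read the rough strains next. A resistant ΔwaaL means O-antigen is required and the truncations are uninformative, while increased sensitivity means O-antigen is a barrier. A truncation that binds poorly but plaques normally suggests that the core assists attachment to rough cells.
8. Preincubate phage with purified LPS to check binding. If Gal II is bound, wild-type and complemented preparations should block adsorption, and ΔwaaB LPS should not.
9. Delete candidate protein receptors in smooth and rough backgrounds, because a protein may matter in only one.

Evidence for this route switching is narrow and its frequency is unknown, so let these controls decide each record.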